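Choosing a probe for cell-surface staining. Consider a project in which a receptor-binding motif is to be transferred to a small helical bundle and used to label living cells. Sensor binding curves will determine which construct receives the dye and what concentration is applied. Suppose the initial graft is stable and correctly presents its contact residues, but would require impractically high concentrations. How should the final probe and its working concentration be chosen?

Compare single disulfides across the bundle before committing to a probe, and include a scaffold-only pair joining the far ends of the motif-bearing helices. Restricting changes to the motif's neighborhood can miss the best binder. For one such distant pair in a designed three-helix bundle, the known gain in apparent affinity exceeds tenfold, although the parent already melts near 70°C. Other scaffolds need their own test.

Place each pair at bonding distance without disturbing contacts. Purify monomers, verify them on a non-reducing gel, and titrate each beside the parent and the natural ligand. A failed ligand control calls for assay repair. If no variant improves, check bond formation before trying other sites or redesigning. Confirm the best affinity in solution, reranking there if the gain is lost.

With probe in excess, equilibrium occupancy is C/(C + Kd), where C is its concentration. A tenfold error in Kd therefore shifts the required concentration tenfold, so never borrow the parent's value. Label the tightest variant, recheck its binding, and center the staining titration near nine times its Kd.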